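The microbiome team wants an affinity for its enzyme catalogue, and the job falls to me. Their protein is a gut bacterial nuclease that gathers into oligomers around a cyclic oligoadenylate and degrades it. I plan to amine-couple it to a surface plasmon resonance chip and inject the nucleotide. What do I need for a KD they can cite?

Most people would load one surface generously and fit 1:1. With CalpL and cyclic tetra-adenylate, that makes binding look about 50-fold weaker, because neighbours assemble and cleave the ligand, and departing products read as dissociation. Our enzyme is untested, but it also assembles to cut, so a density series is my default.

I'll couple separate surfaces at twofold dilutions from 1000 to 31.25 nM, running the native ligand and an HPLC-confirmed non-cleavable analogue on each. I'll dilute until the native KD plateaus, then give the team that value beside the analogue's.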